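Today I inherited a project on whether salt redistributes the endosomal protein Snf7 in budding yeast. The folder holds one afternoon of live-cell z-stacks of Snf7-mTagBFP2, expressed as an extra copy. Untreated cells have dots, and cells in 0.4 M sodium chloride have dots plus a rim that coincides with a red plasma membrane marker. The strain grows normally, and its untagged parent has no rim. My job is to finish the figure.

The rim has been seen only with mTagBFP2. That tag often puts internal yeast proteins at the plasma membrane, and the same construct can have a rim one day and none the next. One afternoon could therefore mimic a salt response. The red marker tells me where the signal lies, and the parent excludes autofluorescence, but neither tells me why it is there. Healthy growth does not prove correct localization, and tagging the other end would keep the same fluorophore.

My priority is to build Snf7-GFP with the same promoter, linker, terminus and copy number. I will image it beside the blue strain, with and without salt, on at least three separate days, keeping each day's fraction of rimmed cells separate. An unrelated mTagBFP2 fusion can come along, though a clean result from it would not clear ours.

If salt reproducibly produces rims with GFP too, I will claim relocalization. If rims stay confined to the blue strain, I will call them a probable tag artifact. Meanwhile, the legend will describe the rim as a suspected artifact and say nothing about trafficking. It could be real, since the warning about this tag rests on qualitative observations in unstressed cells and its cause is unknown.

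The dots may still be usable. I will compare them with markers for late endosomes and other punctate organelles, in about 30 cells in each of three replicates. Two dots match if they share a z-section and overlap by more than half their area. For each channel I will divide matched dots by total dots, trusting the channel with fewer dots if brightness differs. I want above 44% with late endosomes and below about 5% elsewhere, counting late Golgi and early endosomes as one compartment.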